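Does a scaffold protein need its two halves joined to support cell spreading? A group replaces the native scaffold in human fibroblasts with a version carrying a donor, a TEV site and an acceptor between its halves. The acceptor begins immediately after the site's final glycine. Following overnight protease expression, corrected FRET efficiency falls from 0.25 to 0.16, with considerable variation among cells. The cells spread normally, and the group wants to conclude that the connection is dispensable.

A hasty conclusion would call the connection dispensable when most of the scaffold may still be intact and supporting spreading.

**1. What do the data establish?**
The ratio R = 0.16/0.25 = 0.64 approximates the uncut fraction. Overnight expression does not guarantee completion, particularly beside a folded domain that may block access. If R continues to decline as protease plasmid is increased, cleavage has not reached a plateau.

**2. How should the construct change?**
The group should leave glycine in place and separate it from the acceptor with a charged spacer of around ten residues. They should avoid substituting methionine to protect the released half, since that change can almost eliminate already slow cleavage, whatever in vitro tables suggest. The spacer's benefit is not established for every protein, so both versions need comparing at one subsaturating dose.

**3. When can spreading be interpreted?**
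It becomes informative once modest protease brings R near zero with little scatter. The calibrated donor-to-acceptor ratio should also remain near one, because otherwise a spreading defect could reflect loss of a fragment.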